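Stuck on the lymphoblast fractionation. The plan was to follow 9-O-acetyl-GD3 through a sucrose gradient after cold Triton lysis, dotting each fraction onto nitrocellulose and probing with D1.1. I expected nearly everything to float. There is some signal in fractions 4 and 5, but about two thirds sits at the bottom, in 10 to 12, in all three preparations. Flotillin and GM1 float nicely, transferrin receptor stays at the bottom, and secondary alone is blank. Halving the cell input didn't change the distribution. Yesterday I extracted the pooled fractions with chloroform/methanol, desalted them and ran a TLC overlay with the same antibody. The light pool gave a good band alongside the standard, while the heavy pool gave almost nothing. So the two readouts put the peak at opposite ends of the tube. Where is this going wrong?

The dot blot is probably misleading you, and your 9-O-acetyl-GD3 does float. D1.1 also binds numerous proteins in pre-B leukemic lymphoblasts, probably including sialylated nucleolin. Fractions 10 to 12 contain most of the protein, which nitrocellulose retains and extraction removes.

- Digest a heavy aliquot with proteinase K, inhibit with PMSF and redot beside a mock digest. Loss of signal implicates protein.
- Run a D1.1 Western of the heavy pool, as the epitope survives transfer. Expect multiple bands, possibly near 100 and 75 kDa.
- Treat a duplicate blot with 0.1 M NaOH for 30 minutes. O-acetyl-dependent binding should disappear, while other binding usually persists.
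- Spike standard into the heavy pool before extraction, since Triton and sucrose can spoil recovery or migration. If it disappears, improve the cleanup, avoiding alkali.

If the spike comes through, quantify the gradient by TLC overlay of equal fraction volumes, each extracted separately.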